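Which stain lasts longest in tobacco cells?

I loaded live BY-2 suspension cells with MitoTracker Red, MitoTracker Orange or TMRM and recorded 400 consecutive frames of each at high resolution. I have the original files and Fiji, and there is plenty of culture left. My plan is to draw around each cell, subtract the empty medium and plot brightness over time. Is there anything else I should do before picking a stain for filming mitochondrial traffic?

Best answer: Add a measurement restricted to the mitochondria in each frame, because it could change your winner. Illuminated mitochondria can become damaged and release dye, which may collect in the endoplasmic reticulum (ER) and go on glowing. Your cell outline counts that glow, and subtracting empty medium leaves it in.

1. Check that illumination and initial cell brightness match across stains. Adjust loading concentrations and repeat if necessary. Use files without frame-by-frame rescaling.
2. Keep your fixed cell outline and a nearby empty region.
3. Duplicate the stack, blur it lightly and apply Otsu thresholding, recalculated for every image, identically for all stains. Mitochondria stream out of a static mask, while a constant threshold drops fading pixels and understates loss.
4. Examine masks from the beginning, middle and end. If they miss faint mitochondria or include ER, stop the curve there or segment an independent mitochondrial marker.
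5. From the unblurred images, obtain means for the mask (M), cell (C), background (B) and cytoplasm outside a slightly enlarged mask (O). Leave the vacuole out of O.
6. Plot [M(n) − B(n)]/[M(1) − B(1)] against frame n, together with the same expression for C. Rank by frames to 20% mitochondrial loss and by final retention.
7. Plot (O − B)/(M − B). Suspect escape if this climbs, if cells initially brighten, or if the cell curve stays above the mitochondrial one. Confirm with line profiles in cells expressing an ER marker.
8. Score swelling separately, where resolution allows, as frames until mitochondrial full width at half maximum reaches 125% of its initial value.

The mask recipe and ratio are not validated standards, so nudge the thresholds and see whether your ranking holds. You are measuring usable signal, which reflects bleaching, leakage and swelling together. Pure bleaching needs immobilized dye. If the stain stays put and both curves agree, your original plan is adequate.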